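Repeat-masking software is meant to find all the repetitive DNA in a genome. The standard pipeline searches for scattered elements and short repeating units, so long tandem arrays can escape it. In a large assembly, the total may look believable and still be far too low.

A PCR screen for the Listeria lineage CC9 is meant to find its members by one marker gene. Some members have lost that gene, and are discarded as unrelated. Both methods count a whole class by a trait that only part of it displays.

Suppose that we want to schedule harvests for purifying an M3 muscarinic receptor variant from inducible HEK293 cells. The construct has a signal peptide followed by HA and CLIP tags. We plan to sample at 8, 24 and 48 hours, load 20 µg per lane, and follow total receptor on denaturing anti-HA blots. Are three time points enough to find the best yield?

Any schedule will rest on one detector reporting a product that changes form, and a form that goes unrecognised is counted as nothing. Anti-HA corresponds to the repeat search or the PCR, and mature receptor to the overlooked arrays or isolates. Unlike a deleted gene, this failure has no known explanation. Receptor could seem to level off or decline as it matures, prompting too early a harvest however often we sample.

On this construct, anti-HA can miss the predominant mature, N-glycosylated form even after denaturation. Treat the three times as a pilot, as follows.

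1. Include parental cells, uninduced cells, and cells given about 6 µM tunicamycin throughout induction to prevent N-glycosylation.
2. Heat lysates in reducing sample buffer at 60–65 °C, and probe the blot with an anti-SNAP antiserum that recognises CLIP.
3. Identify the mature band, near 110 kDa, which tunicamycin should replace with a faster one.
4. Plot (mature + immature) / loading signal, and add time points around its maximum.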